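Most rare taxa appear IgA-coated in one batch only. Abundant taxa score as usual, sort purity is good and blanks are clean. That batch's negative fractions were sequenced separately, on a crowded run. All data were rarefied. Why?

Most likely, the crowded run left those negative fractions with far fewer reads than their positives, which can bias scores even after rarefying. The mechanism isn't settled, but denoising and count filters may remove more rare taxa from shallow libraries, and rarefying cannot restore them. Still detected in the positives, they score as coated, especially with a tiny pseudocount. Abundant taxa survive shallow sequencing.

Check these in order:

1. Calculate log2(positive reads / negative reads) from each sample's raw totals. Plot rare taxon scores against it by batch, and see whether the excess coating vanishes when zeros are excluded.
2. Compare read totals in the table you actually scored, in case runs were rarefied to different depths or shallow samples were retained below the target.
3. Subsample a good batch's raw negative reads to the crowded run's depth, reprocess and see whether the artefact appears. If so, subsample all raw reads equally, then reprocess with identical trimming and pooled inference, learning errors per run.
4. If raw depths were similar, check whether the runs produced mismatched sequence variants. Collapsing to genus should largely remove that effect.

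The cleanest fix is to resequence that batch's positive and negative libraries together, aiming for about 50,000 reads each. You shouldn't need to sort again. Failing that, score only taxa abundant enough in the presort sample to expect ten or more reads at the shallowest depth, and treat the rest as missing. Include the read ratio alongside batch as a covariate, reporting adjusted and unadjusted results. If your groups barely overlap in that ratio, adjustment cannot separate depth from biology.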